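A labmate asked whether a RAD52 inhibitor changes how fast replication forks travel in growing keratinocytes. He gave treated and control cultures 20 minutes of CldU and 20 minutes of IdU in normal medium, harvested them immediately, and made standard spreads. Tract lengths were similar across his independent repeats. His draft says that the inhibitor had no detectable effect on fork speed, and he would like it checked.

The cells were harvested straight after labelling, with no stall, so these tracts report distance travelled. Unchanged lengths become misleading in protection assays, where an arrested, reversed fork can lose one nascent strand while the other still stains. That calls for S1 nuclease before spreading. He imposed no arrest and makes no claim about protection, so standard spreads answer his question. He should convert IdU lengths to kilobases, divide by 20 minutes, and report the difference between groups with its uncertainty across repeats. His sentence can stand.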